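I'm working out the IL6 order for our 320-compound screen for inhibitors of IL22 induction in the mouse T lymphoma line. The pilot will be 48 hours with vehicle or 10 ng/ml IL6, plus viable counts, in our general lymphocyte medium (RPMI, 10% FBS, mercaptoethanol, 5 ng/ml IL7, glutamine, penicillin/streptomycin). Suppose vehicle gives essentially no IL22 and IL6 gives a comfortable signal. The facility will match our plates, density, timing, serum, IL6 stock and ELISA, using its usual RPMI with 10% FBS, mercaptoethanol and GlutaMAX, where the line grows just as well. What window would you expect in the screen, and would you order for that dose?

The amount of IL6 at stake is modest. With controls, 320 compounds need about 400 wells, and at 200 µl and 10 ng/ml that is 0.8 µg per pass, or roughly 3 µg for triplicates with overage. The larger expense would be running a screen with no signal to inhibit.

Plates, density, timing, serum, stock and ELISA all match, leaving the medium. Exchanging glutamine for GlutaMAX and dropping antibiotics should matter little. But the pilot also contains 5 ng/ml IL7, and the facility adds none. That is about 0.3 nM, close to the roughly 0.5 nM IL6 and ample for signaling if the line carries the receptor. I would not expect 10% serum to replace it.

So the pilot compares IL7 alone with IL7 plus IL6, while the screen would rely on IL6 alone. A silent vehicle well shows that IL7 is insufficient by itself, but cannot show that it is unnecessary. IL6 acts largely through STAT3, while IL7 supplies STAT5 and PI3K signals that could change how strongly IL22 responds. Equal growth in the two media does not settle this, because a lymphoma can divide without a cytokine that it still needs for inducing a particular gene. IL7 may prove irrelevant, but from this pilot I could not predict the window, which might be anything from the full signal to almost nothing.

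Since the pilot has yet to be run, I would do it in the facility's medium, using cells passaged in that medium, with vehicle and IL6 each tested with and without 5 ng/ml IL7. That adds only a few wells to the same 48-hour assay. If IL6 alone gives a comfortable window, order for 10 ng/ml. If the window needs IL7, order both and have the facility add IL7 throughout, recognizing that hits could act on either pathway. Hold the order until those wells are read.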